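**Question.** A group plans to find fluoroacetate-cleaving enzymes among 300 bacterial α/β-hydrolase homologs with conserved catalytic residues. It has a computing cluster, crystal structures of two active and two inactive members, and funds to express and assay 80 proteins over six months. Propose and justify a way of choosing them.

**Model answer.** Only four labelled examples are available to guide hundreds of decisions. Some structural measurement will almost certainly separate them by coincidence, while the true determinants may be scattered along the chain. A pocket criterion derived from these crystals could therefore look perfect and still exclude active homologs.

Haloacid dehalogenases give grounds for this suspicion. Their defluorinators are distinguished neither by simulated halide-pocket compactness nor by clade, and specificity involves residues outside the active site, notably the C-terminus. A full-length sequence classifier ranks them on better, though limited, evidence. Neither that model nor the tail's role can be assumed to carry over to another fold.

The group should first assay about 50 representatives of different clusters on fluoroacetate and chloroacetate. It should train its own random forest on untrimmed aligned sequences, and compare it with nearest-homolog prediction on withheld clusters. The last 30 slots should go mostly to diverse high scorers, or purely to diversity if neither method predicts well.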